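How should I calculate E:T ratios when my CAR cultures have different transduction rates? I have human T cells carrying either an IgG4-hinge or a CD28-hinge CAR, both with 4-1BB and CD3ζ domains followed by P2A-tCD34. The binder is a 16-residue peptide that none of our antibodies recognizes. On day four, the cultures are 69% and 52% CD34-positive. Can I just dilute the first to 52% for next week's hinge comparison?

CD34 and the CAR become separate proteins during translation, so a brightly CD34-positive culture can contain almost no CAR. This can affect one hinge construct and spare the other, imitating a hinge effect. Its cause and frequency are unsettled, so blot before diluting.

Tomorrow, repeat the stain and lyse about five million washed cells from each culture and from matched untransduced cells. Run equal protein under reducing conditions and probe with anti-CD3ζ (cytoplasmic epitope, about 0.2 µg/mL). Use a separate species and channel for GAPDH. Above the native 16 kDa band, look for a CAR band that the untransduced lane lacks. Compare unsaturated CAR/GAPDH ratios, each divided by its CD34-positive fraction. This estimates total rather than surface receptor, and there is no established pass mark.

If they are close, dilute with untransduced cells and base E:T on CD34-positive counts. If they are far apart, your comparison is confounded. If one CAR is nearly missing, more cells won't help. Sequence it, test it marker-free, and compare both hinges in a shared, verified format.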